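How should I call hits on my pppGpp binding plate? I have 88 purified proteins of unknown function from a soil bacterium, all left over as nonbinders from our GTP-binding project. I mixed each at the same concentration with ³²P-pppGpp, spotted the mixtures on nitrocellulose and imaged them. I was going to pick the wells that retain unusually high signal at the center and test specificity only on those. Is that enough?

**Best answer:** Yes, go ahead.

Leaving specificity until later can cost you hits when you screen overexpression lysates. Host GTP-binding proteins capture pppGpp, and overexpressed ones can widen the plate's spread until a selective binder falls below the cutoff. In that setting, you would screen everything both with and without 100 µM unlabeled GTP.

Your proteins are purified and already known not to bind GTP. There is no such background for GTP to suppress, so a second full pass would mostly use up protein.

For each spot, calculate fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal. Then calculate Z = (fraction bound − plate mean)/plate standard deviation, leaving added controls out of both statistics. Take forward wells above 2.5. Look at the raw fractions beside a buffer blank and a known binder too, since this scoring assumes that most of your proteins do not bind.

Finish with binding curves and unlabeled competitors on the hits, as you intended.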